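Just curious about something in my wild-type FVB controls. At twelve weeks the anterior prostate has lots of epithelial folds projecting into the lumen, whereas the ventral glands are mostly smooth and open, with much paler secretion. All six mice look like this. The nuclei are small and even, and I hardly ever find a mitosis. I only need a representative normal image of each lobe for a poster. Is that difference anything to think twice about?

No, that is normal lobe anatomy. The anterior prostate naturally has many folds and eosinophilic secretion, while ventral glands are more open, with pale secretion. Small, even nuclei and rare mitoses are just what you'd expect at twelve weeks.

For the poster, a few things help:

- Photograph each lobe at the same magnification, using a 10x or 20x objective, and add a scale bar.
- Keep the lighting and white balance fixed so that the difference in secretion shows faithfully.
- Choose glands cut squarely, since tangential cuts through anterior folds can look crowded and be mistaken for hyperplasia.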